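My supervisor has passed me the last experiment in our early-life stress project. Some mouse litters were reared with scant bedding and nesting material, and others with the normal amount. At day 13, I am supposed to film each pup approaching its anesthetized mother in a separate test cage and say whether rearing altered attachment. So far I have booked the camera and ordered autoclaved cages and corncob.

A mother's odor alone may not get a 13-day-old mouse moving, and on all-clean bedding the majority can remain frozen. Since rearing stress could alter fear, I might end up reporting fear of a strange cage as altered attachment.

Every test floor therefore needs 30 cc of the pup's own dirty bedding per 100 cc of corncob, thoroughly mixed and leveled. Supply is my difficulty, because the sparse cages hold so little. Testing four pups means reserving 120 cc per litter, taken from the same location and equally long after a cage change. I cannot borrow from another litter or give the last pup plain corncob.

Between five-minute trials, I will dump, wash, dry and refill, with warmth provided for mother and litter. The evidence for this exact ratio is slim, so normally reared pups from several litters will go first to show whether most reach her. Then the settings stay fixed. My analysis will separate immobility from approach, keep nonarrivals as censored, and allow for shared litters.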